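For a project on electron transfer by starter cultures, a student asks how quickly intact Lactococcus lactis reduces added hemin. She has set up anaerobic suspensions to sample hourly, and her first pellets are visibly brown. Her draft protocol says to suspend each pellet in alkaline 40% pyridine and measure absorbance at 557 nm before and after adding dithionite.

**1. Why might her protocol exaggerate activity?**

In yeast, direct contact with 40% pyridine drives the ferrous signal upward, probably by releasing internal reductants. If her bacteria respond similarly, she will credit living cells with reduction that happened in the extract.

**2. How should she recover the heme?**

Keeping everything oxygen-free and omitting ferricyanide, she should wash each pellet for 1–2 minutes with 600 µL of 10% pyridine in 0.2 M NaOH, then centrifuge at once. Only the cleared liquid is brought to 20% pyridine: 500 µL receives 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. She scans it sealed, adds dithionite and rescans. Activity is the slope of 100 × A557 before / A557 after against incubation time, using baseline-corrected values.

**3. Can she assume that 10% suits bacteria?**

No, the evidence is slim and comes from yeast. She should test 10%, 20% and 40%, scanning each extract four times within 15 minutes, and adopt the lowest with stable readings and adequate recovery after dithionite. Stability still leaves fast reduction during the wash possible.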